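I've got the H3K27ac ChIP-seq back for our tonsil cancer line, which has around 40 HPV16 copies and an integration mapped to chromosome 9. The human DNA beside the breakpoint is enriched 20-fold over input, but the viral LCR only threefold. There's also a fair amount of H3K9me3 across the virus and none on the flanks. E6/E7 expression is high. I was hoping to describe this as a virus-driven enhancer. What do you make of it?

My best bet is that a few viral copies are highly active and most are silenced. Enrichment over input averages across all 40 copies, so two to six LCRs marked as strongly as the flank, with the rest at or below background, would give about threefold. That also fits the H3K9me3 and high E6/E7, since a few active copies can supply plenty of transcript. The silent copies could even lie in a separate virus-only tandem array, whose two host junctions are easily missed. The weak LCR figure therefore doesn't count against your idea, but these data don't show that the virus drives the enhancer.

The main alternative is that HPV landed in an enhancer that was already active. Check the region in public H3K27ac tracks from keratinocytes and head and neck lines without this integration. Then compare ChIP and input allele fractions at heterozygous SNPs in the flank, phased to the junction. Acetylation confined to the integrated allele, at a site quiet in other lines, would be good evidence that integration created it. Confirm also that the 20-fold uses this line's own input with consistent duplicate handling, because flanks are often amplified and deduplication can flatten peaks on a small, high-copy genome.

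The quickest bench test is ChIP-qPCR for both marks, comparing a junction-spanning amplicon with internal viral ones. High H3K27ac and little H3K9me3 at the junction would support active copies there, without locating the silent ones. Before assigning all 40 to chromosome 9, compare junction bands with the 7.9 kb band from head-to-tail copies on a single-cutter Southern blot, including a noncutter lane for episomes. Fiber-FISH or nanopore reads can then show the arrangements, and nanopore adds methylation calls and phasing. Compare fusion transcripts with total E6/E7 RNA to see whether this site explains the expression.

To earn “virus-driven,” target the LCR with CRISPRi, using three or four guides and nontargeting controls, then measure flanking H3K27ac and nearby transcripts at about three to four days. Include an E6/E7 knockdown control or supply E6/E7 separately, since losing them arrests the cells. KRAB silencing can spread into the flank, so deleting the viral insert with E6/E7 rescue is the stronger, slower test.

For now, I'd write “an H3K27ac-marked candidate enhancer at the chromosome 9 HPV16 integration site.”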